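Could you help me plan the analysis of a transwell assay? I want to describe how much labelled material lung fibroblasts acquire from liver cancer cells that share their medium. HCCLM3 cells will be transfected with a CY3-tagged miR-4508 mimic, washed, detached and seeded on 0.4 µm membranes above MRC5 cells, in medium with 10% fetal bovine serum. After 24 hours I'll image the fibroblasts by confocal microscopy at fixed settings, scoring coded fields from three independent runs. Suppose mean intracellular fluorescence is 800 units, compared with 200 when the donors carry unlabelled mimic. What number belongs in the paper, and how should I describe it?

The unlabelled-mimic control measures autofluorescence and detector offset under matched conditions, so the signal attributable to CY3 is 800 − 200 = 600 units. The fourfold ratio is less informative because it depends on that background.

Donor cells, roughly 15 µm across, cannot realistically cross 0.4 µm pores. Small vesicles, RNA complexes and free dye can, and diffusion with ordinary convection can carry them across a gap of about a millimetre within 24 hours. Serum nucleases can degrade unprotected RNA in minutes to hours, while CY3 survives, so some signal may represent fragments. That would matter for a claim about intact miRNA, but fragments still count as labelled material.

Residual transfection complexes could also contribute. Washing and detachment should remove most free complexes, although some cell-bound ones may remain. These too arrive with the donors, so they limit claims about the route without invalidating the measurement.

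Provided the images are unsaturated, report a background-subtracted increase of 600 arbitrary units, with variation across the three runs and both raw means. Describe it as “intracellular CY3 fluorescence acquired by MRC5 cells during 24 hours of contact-free co-culture with CY3-mimic-transfected HCCLM3 cells.” It does not establish exosomal delivery, copy number or functional miR-4508 transfer.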